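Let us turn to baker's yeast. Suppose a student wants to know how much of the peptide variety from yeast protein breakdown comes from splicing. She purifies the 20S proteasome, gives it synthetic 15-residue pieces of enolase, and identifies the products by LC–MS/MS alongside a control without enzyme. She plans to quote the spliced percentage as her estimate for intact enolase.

Her estimate will probably be high. Longer chains offer more pairings, yet tend to give smaller spliced shares, because they still have just two ends. Products keeping an end run about half spliced, and internal ones about one in eight, though she must check those levels in yeast. She should count the classes separately and use the internal fraction as her approximation.

Remember, too, that digested synthesis errors can imitate splicing without appearing in her control. She must discard junctions already present in faulty starting chains and reproduce key products from an independent synthesis.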